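Anyone hunting α-synuclein aggregation seeds would assume that reporter cells making the identical protein must detect them. According to my reading, those cells can stay negative on aggregate-laden brain, possibly because the clumps grow too slowly to persist in a dividing culture.

I also read about AirID, an enzyme that puts biotin on other proteins but shows none on itself, perhaps lacking reachable lysines. The customary self-labelling check thus condemns working enzyme. Both tests make real activity satisfy a further condition before it counts.

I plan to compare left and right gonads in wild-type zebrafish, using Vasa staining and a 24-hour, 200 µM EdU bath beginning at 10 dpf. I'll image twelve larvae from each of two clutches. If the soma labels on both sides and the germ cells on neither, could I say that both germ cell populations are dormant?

My further condition is incorporation of the analogue. Like the seeds and the enzyme, dividing germ cells could go unnoticed, and I'd report dormancy while missing any asymmetry. This can happen in larvae of this age even with most of the soma labelled, so I couldn't say it. The suspected cause, poor incorporation, remains unproved.

As laboratories get differing results, I'll check whether germ cell numbers climb between 8 and 14 dpf. If they do, a blank means failed labelling. For the comparison, I'll use phospho-histone H3, which needs nothing absorbed, developed with tyramide. Counting nucleus-wide signal can make about half the germ cells positive at 10 dpf, ample for a relative index on each side.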